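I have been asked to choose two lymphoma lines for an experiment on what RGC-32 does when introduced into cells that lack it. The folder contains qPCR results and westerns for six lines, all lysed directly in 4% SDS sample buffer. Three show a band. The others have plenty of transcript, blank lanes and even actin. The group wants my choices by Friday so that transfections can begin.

My choice depends on those blank lanes being true negatives, and the abundant transcript makes me cautious. Even 4% SDS can underreport RGC-32, and adding salt can expose weak expression. Actin only tells me that loading was comparable.

Before naming any lines, I will divide each candidate and a positive line into two equal washed pellets. One gets our usual buffer, and the other gets that buffer containing 300 mM NaCl, both at 50 µL per million cells. After identical sonication and heating, I will blot equal cell equivalents together and compare whole, unsaturated bands relative to actin.

If salt repeatedly brings up a band that knockdown depletes, that line is a low expresser. Transfecting it would test the effect of having more RGC-32, which changes the claim we could make. All later blots would then need the salted buffer. The evidence for this effect is only qualitative, so I cannot correct the old blots by calculation.

I will favor lines that stay blank in both buffers, describing their protein as undetectable under these conditions.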